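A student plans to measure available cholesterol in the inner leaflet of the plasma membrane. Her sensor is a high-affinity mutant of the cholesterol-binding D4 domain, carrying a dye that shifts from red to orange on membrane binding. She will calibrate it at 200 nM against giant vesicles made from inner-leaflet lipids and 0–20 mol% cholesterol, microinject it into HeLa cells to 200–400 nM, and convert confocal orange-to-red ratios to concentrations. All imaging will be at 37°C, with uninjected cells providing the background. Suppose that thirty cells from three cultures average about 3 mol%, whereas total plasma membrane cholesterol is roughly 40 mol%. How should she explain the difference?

The two figures measure different things. The 40 mol% counts all cholesterol in both leaflets, whereas the 3 mol% estimates what the sensor can reach on the cytoplasmic face. Her result means that only a small part of the total is available there.

The injected protein cannot cross the bilayer, so it never sees outer-leaflet cholesterol, much of which is held by sphingomyelin and saturated phospholipids. D4 also needs an exposed sterol, so inner-leaflet cholesterol that is shielded by neighbouring lipids or bound to proteins goes uncounted. Both contribute to a low reading, and this measurement does not apportion the remainder between the leaflets.

Could cytosolic proteins, absent from the calibration, have suppressed the signal? They might shift the estimate somewhat, but to create the whole gap they would have to make a membrane well above her highest standard look like one near the bottom of the curve. That would require severe blocking of a high-affinity, sterol-specific probe, which nothing here suggests. She should report roughly 3 mol% available inner-leaflet cholesterol.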